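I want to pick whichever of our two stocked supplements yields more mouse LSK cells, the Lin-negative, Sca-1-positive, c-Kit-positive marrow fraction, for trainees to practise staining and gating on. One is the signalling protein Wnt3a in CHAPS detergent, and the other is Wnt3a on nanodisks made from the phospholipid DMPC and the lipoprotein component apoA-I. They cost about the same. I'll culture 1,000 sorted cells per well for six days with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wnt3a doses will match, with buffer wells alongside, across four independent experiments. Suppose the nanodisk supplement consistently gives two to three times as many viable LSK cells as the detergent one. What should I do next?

Each supplement brings a carrier that may have effects of its own. ApoA-I and DMPC can draw cholesterol from membranes and alter growth signalling, so the nanodisks might increase yield independently of Wnt3a. Buffer wells would not separate those possibilities. That would matter if we were claiming better Wnt delivery, but we are choosing between two complete products, and cells gained through the carrier are just as useful for practice.

CHAPS could push the comparison the same way by damaging membranes, with each medium change supplying more detergent. Wnt3a may also lose activity as the detergent is diluted. Either would be a real disadvantage of that stock under our conditions, so neither makes the comparison unfair for our purpose.

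The culture itself can change the markers. Stem cell factor drives c-Kit internalisation, and inflammatory signals can raise Sca-1, so cells in the LSK gate after six days need not be functional stem cells. However, serum and stem cell factor are the same in both arms, and trainees need viable cells that stain and fall within the gate. They will not be transplanting them. Since our outcome is the number of viable LSK cells, we are already measuring what they need.

Could the lipid particles themselves inflate the count? Nanodisks are roughly ten to twenty nanometres across, hundreds of times smaller than a cell, and washing and ordinary scatter gating should exclude them. They would not plausibly mimic viable cells carrying both positive markers. Chance is also an unconvincing explanation for a consistent twofold to threefold advantage across four independent experiments, particularly when the prices are similar and a mistaken choice would cost us little.

Given that result, we should choose the nanodisk supplement and start growing cells for the training sessions. I am confident that the comparison answers the practical question, and at about the same price it gives the trainees two to three times as many cells to work with.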